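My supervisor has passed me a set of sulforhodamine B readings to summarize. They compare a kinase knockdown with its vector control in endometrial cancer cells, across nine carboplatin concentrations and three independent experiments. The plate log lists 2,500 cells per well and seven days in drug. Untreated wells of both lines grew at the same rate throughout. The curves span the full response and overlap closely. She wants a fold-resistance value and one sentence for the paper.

Overlapping carboplatin curves can hide resistance when plates are stained at around three days, probably because damaged cells have yet to die. These plates spent seven days in drug with controls still growing, so delayed killing had time to register. The ordinary analysis applies.

I'll normalize each line to its untreated wells, fit the curves, and calculate IC50(knockdown)/IC50(vector) per experiment. I'll then average the log ratios and back-transform the mean and its confidence limits. Provided the fits bear out the overlap, I'll write: "Knockdown did not detectably alter carboplatin response after seven days of exposure."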